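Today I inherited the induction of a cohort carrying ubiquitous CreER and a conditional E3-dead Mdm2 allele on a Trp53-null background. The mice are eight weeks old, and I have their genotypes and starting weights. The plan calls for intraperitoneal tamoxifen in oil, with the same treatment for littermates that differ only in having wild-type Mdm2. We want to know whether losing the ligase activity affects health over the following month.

These animals have no p53. I would worry about this allele in a p53-intact mouse, where accumulating p53 and an abdominal dose of tamoxifen in oil can combine to wreck the gut while controls look fine. There I would inject subcutaneously. Here there is no p53 to accumulate, so that reason for changing route is absent.

I will give the intraperitoneal course as planned, confirm switching by PCR, weigh daily and compare with the treated littermates. I will also watch both groups for the tumors this background develops.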